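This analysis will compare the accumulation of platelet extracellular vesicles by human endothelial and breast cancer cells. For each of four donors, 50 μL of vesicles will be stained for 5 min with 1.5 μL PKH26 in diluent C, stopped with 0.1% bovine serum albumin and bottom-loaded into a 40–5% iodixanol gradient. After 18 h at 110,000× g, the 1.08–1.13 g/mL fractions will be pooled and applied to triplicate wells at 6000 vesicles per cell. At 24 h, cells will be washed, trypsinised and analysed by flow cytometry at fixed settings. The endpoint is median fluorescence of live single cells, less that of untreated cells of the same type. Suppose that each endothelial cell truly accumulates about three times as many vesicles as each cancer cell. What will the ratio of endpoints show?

PKH26 labels more than vesicles. It forms aggregates in aqueous buffer and binds the albumin used to stop staining, and either form could label cells. Bottom-loading counters this, since albumin-bound dye should stay low while vesicles float. Some aggregates may overlap the collected fractions, but their contribution would need to be substantial. If they added equally to both cell types, it would take half the cancer cells' vesicle signal to reduce the ratio from 3 to about 2.3. That is unlikely after flotation, and a dye-only gradient would check it.

Diluent C may cause some vesicle clumping, and residual iodixanol reaches the wells, but both cell types receive the same material, with similar brightness per vesicle. Trypsin strips surface-bound vesicles while sparing internalised dye. This would distort the comparison only if one cell type kept much of its load outside, which is unlikely after 24 h. Subtracting each type's untreated value handles differences in autofluorescence.

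The ratio of endpoints should therefore be roughly three, endothelial over cancer cells. It represents vesicle-derived label accumulated per cell at 24 h, rather than an uptake rate.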